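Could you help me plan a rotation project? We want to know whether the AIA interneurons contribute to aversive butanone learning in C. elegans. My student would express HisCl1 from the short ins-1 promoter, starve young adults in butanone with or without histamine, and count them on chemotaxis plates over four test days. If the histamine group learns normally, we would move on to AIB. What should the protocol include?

Your counts will reflect how far starvation with butanone lowers attraction while histamine inhibits the cells carrying HisCl1. They therefore depend on the driver. With short ins-1, learning survives histamine. With gcy-28d, which expresses in AIA and several other neurons, learning nearly disappears, and knocking down the channel in AIA restores it. Your plan would send your student away from a neuron that matters, so proceed as follows.

1. Make a gcy-28d::HisCl1 line with coexpressed GFP. Injecting at 5 ng/µL and integrating works. Record which cells express it.
2. Make a derivative expressing sense and antisense HisCl1 RNA from the long ins-1 promoter, injecting both plasmids at equal concentrations. This is the essential comparison, because the broad line alone cannot identify the responsible cells.
3. Target GFP the same way and see which cells go dark, since double-stranded RNA can spread. This check can miss knockdown in faint cells such as ASI.
4. Condition both strains without food for 90 minutes in 1 mM butanone with 10 mM histamine. Run no-odor and no-histamine controls alongside.
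5. Wash the worms and test them on histamine-free plates. Calculate the chemotaxis index as the number at butanone minus the number at the control spot, divided by the total. Learning is the fall in that index relative to the matching no-odor group.
6. Require normal learning without histamine and normal attraction after histamine alone.

Expect histamine to remove most learning in the broad line. If learning returns in the AIA knockdown derivative despite histamine, conclude that AIA contributes and keep your student working on it, even if the short ins-1 animals learn perfectly.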